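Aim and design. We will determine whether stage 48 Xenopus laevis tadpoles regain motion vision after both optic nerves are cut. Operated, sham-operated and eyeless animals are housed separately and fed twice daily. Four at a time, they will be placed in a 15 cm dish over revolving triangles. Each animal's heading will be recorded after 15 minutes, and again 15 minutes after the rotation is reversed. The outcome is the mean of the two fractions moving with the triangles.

Preparation and checks. All groups will enter clean medium 24 hours before testing and receive no food until scoring ends, when meals will resume. Satiated tadpoles often lie motionless, so routine feeding could make restored sight look like failed regeneration. Excluding those animals afterward would shrink the sample. We will report the fraction with a scorable heading beside each outcome and, if following is low, count stationary animals and look for leftover food first. Because the best fast length is unknown, a pilot will confirm that most animals swim and remain healthy.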